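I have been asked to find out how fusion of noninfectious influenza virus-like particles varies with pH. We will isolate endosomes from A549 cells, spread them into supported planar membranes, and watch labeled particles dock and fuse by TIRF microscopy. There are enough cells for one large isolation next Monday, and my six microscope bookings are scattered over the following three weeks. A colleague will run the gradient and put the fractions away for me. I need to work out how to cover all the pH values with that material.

The decision that matters most comes on Monday, when my colleague puts the tubes away. Our habit is to aliquot everything at −80 °C, but thawed endosomes can spread into malformed membranes that still dock particles and no longer let them fuse. I would probably blame my acid buffers. No later control would bring the material back.

1. I will reserve space at 4 °C today, speak to my colleague, and label the tubes "Do not freeze."
2. I will move the bookings into the first two weeks and make membranes from the refrigerated stock as needed. Later sessions and biological replicates will require new isolations.
3. While the stock is fresh, I will confirm that it gives a smooth membrane and record baseline efficiency, meaning fused particles divided by docked particles, at a pH that reliably triggers fusion.
4. Every session will repeat that inspection and untreated reference. If particles bind but reference fusion collapses, I will examine the membrane and ask whether the tube froze.
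5. I will divide the efficiency at each pH by that day's reference from the same stock. Roughly a quarter of fusion permissiveness may be gone after two weeks, so Monday's baseline would confuse age with pH. If we add a blocker, inhibition will be 1 − (treated efficiency / same-day vehicle efficiency).
6. I will calculate the docked particles needed as desired fusion events divided by current efficiency. Losing a quarter means counting a third more. I cannot assume a steady decline, and a much larger loss means replacing the stock.

The support for this storage advice is narrow and concerns Lassa pseudovirions, so my own references must show how our particles and cells behave. The quarter is only for planning, and I will not correct data with it. Should freezing become unavoidable, I will first thaw a small test portion and compare its membrane appearance and fusion with unfrozen material from the same isolation.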